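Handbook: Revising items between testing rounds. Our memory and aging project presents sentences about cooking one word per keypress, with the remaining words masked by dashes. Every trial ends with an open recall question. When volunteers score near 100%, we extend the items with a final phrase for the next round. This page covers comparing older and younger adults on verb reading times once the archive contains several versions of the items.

Each latency comes from someone pacing through a whole sentence, and extending that sentence can speed its original words by around a quarter, even as recall worsens.

1. Record each version's total word count, because later additions can affect earlier regions.
2. Compare ages only at equal lengths, because a version difference could otherwise pass for aging.
3. Collect both age groups again after extending items, because the old baseline no longer applies.
4. Randomize versions if you need the size of the shift, because the evidence for it is still limited.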